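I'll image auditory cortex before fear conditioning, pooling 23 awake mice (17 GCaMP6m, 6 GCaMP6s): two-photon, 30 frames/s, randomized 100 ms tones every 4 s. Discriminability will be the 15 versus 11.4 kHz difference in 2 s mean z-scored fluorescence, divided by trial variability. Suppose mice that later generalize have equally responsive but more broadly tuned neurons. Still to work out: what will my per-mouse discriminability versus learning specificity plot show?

The tones are about 0.4 octave apart. A narrowly tuned neuron near either frequency responds quite differently to them, while a broadly tuned neuron with the same peak response treats them more alike. With comparable trial variability, future generalizers should have a smaller numerator over a similar denominator, and hence lower discriminability. They will also freeze similarly to both tones, giving low learning specificity.

Could the indicator mix produce or hide that relationship? GCaMP6s is slower and more sensitive than GCaMP6m, but both decay over roughly a second, so a 2 s mean captures most of either response to a 100 ms tone. Little remains at 4 s, and randomized order prevents that remainder from favoring one frequency. A simple difference in signal gain cancels when the response difference is divided by trial variability. Some signal-to-noise advantage could remain for GCaMP6s, although much of the variability in responsive neurons of awake cortex is neural and scales with the signal.

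To create a false trend, that modest advantage would have to coincide with the six GCaMP6s mice also being the more specific learners, and nothing here links indicator to learning. To hide the trend, it would have to swamp the tuning differences, even though 17 of the 23 mice share one indicator. A little added scatter is the likely cost, so pooling is reasonable.

The tightness of the relationship depends on how much tuning differs between animals. With 23 mice, a correlation of roughly 0.4 or more would reach two-sided significance at 0.05.

The plot should show a positive relationship. Broadly tuned mice that later generalize will sit at low discriminability and low learning specificity, while mice whose neurons separate the tones well before conditioning will sit higher on both axes.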